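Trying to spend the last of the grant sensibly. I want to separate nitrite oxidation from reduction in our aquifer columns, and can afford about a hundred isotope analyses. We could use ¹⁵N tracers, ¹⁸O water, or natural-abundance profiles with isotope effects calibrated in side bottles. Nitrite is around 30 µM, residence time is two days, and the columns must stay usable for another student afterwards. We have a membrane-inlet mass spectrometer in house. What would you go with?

I'd use ¹⁵N-nitrite. It separates the pathways directly, with oxidation appearing as labelled nitrate and reduction as labelled gas or ammonium, and your membrane-inlet instrument can measure the N₂ without touching the budget.

Keep the feed at 30 µM and replace about half the nitrite with ¹⁵N, so the chemistry stays the same. Add bromide to track breakthrough, run for three residence times, and sample on days six, seven and eight to confirm a plateau. Collect gas samples without bubbles in preserved, gastight vials, and measure masses 28, 29 and 30 against argon.

For perhaps three columns, I'd divide the analyses like this:

- Use 10 for backgrounds and feed.
- Use 45 for nitrate, covering five positions per column on three days.
- Use 25 for nitrite labelling, which reveals dilution by nitrate reduction, and for a few ammonium checks.
- Keep 20 for repeats and washout.

Remove nitrite with sulfamic acid promptly from the nitrate aliquots, and test this on a feed blank, because slight carryover looks like oxidation. Warn the lab that the samples are enriched. Oxygen and other gases can interfere at mass 30, so use a cold trap and ideally a copper furnace. Run one column first and check the ¹⁵N balance, as missing label may be in N₂O, ammonium or biomass.

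Dissolved label should mostly flush out within five to ten pore volumes, but some will remain in biomass, so ask what the next student plans to measure.

- If they need natural-abundance nitrogen isotopes, put the tracer in a spare column or bottles of the same sediment, accepting less representative rates.
- If you must use these columns and leave no ¹⁵N, ¹⁸O water washes out cleanly, though nitrite-water exchange complicates it and it says little about reduction.
- Natural-abundance profiles suit a ban on any label, but calibration would consume much of your budget and bottle isotope effects may not transfer to columns.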